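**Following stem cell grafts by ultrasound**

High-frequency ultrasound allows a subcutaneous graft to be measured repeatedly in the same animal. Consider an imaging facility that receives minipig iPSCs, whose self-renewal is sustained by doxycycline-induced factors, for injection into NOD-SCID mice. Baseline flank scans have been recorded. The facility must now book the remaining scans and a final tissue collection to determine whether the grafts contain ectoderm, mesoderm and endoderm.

A conventional booking covers a fortnight of induction and then several weeks of differentiation, but this may leave too little to section. Engrafted cells can remain transgene-dependent, and a mass may lose nearly 90% of its volume in its first week without doxycycline.

The scans should therefore set the schedule. Give at least six mice 2 mg/mL doxycycline in their water from injection, and continue until each graft nears 10 mm across, subject to humane limits. Budget roughly seven weeks. Then provide plain water and measure every day. Collect on the seventh day, or as soon as the diameter halves or drops to 5 mm. Scan untreated controls for equally long.

One week can suffice for lineage markers to be detectable. Alongside histology, look for βIII-tubulin, smooth muscle actin and SOX17 in cells bearing a pig-specific marker. Their presence demonstrates differentiation after transgene-supported growth, without proving full reprogramming. Evidence for these intervals is narrow, so check them against each line's own growth and regression curves.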